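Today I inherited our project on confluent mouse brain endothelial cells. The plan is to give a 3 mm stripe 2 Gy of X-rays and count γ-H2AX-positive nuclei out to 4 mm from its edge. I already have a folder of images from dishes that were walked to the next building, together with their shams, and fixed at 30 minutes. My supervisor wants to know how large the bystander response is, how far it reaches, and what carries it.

The walk is what I must deal with first. I might expect mixing to spread damage farther, but these cells appear to regenerate the signal, so the diffusion distance √(2Dt) does not limit its reach. Movement probably dilutes the messengers feeding that relay and can lower damage millimetres away. Shams have no radiation-induced signal to lose, so I will label the existing results as probable underestimates.

1. I will add any drugs beforehand, then leave dishes warm and motionless from exposure to fixation, with no medium change.
2. If some must travel, I will run stationary dishes alongside them, with identical fixation times and separate shams for each group.
3. I will put radiosensitive film underneath, set the border at two thirds of maximum intensity, and confirm that a dose at the film's detection limit causes no response.
4. For every distance bin, I will calculate 100 × positive nuclei / total nuclei and subtract the sham percentage. Scores may be only around a tenth of nuclei or less, so I will verify low-magnification calls against high-magnification foci measurements.
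5. I will estimate handling bias as stationary excess minus moved excess over 1.5–3 mm, a band I am choosing now. Normalising to the border will help me compare shapes, but I will keep absolute values too.
6. I will vary time and dose, because damage may peak after a few hours and change little with dose.
7. I will test the relay with hemichannel or purinergic blockers. Since these also reach irradiated cells, I will separately electroporate impermeant calcium, IP3 or reactive oxygen inhibitors into a zone outside the field before exposure, with vehicle controls.

The evidence on movement is slim, and dilution is an inference. I cannot borrow a correction factor or assume that a bias at 30 minutes persists for hours, so I will check it at the times I report.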